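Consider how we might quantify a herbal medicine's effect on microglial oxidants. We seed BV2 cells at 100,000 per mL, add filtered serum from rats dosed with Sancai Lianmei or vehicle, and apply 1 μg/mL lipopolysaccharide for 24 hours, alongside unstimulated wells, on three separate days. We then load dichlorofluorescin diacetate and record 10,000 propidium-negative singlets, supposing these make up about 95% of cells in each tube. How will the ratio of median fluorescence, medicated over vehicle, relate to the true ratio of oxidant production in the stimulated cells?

A BV2 cell in your well spends a day with rat serum and lipopolysaccharide, building up inducible nitric oxide synthase and oxidase activity. If the medicated serum were poisoning it, it might make fewer oxidants or leak dye and look deceptively calm. However, leaky cells are excluded by your gate, and with about 95% of cells intact in each tube, losing the remainder barely moves a median. Toxicity would need to remove many cells before collection or injure most without breaching their membranes. That is unlikely with so little visible death, and similar cell yields would make it less likely still.

Next, the cell is washed, loaded for perhaps half an hour, lifted and left waiting for the cytometer. Is it still activated? Its state rests on proteins accumulated over 24 hours, which will outlast that handling. Oxidised dye also records the loading period, so the cell need not be producing at full rate when it crosses the laser. It does slowly export dye, but with equal loading times and a short wait, cold and dark, the two groups should lose similar fractions.

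Finally, the cell glows a little for other reasons, including autofluorescence and dye oxidised by light. This shared background pulls the ratio towards one. As a rough illustration, if it supplies a tenth of the vehicle signal, a true ratio of 0.50 reads as 0.55. It would have to supply much of the signal to hide a substantial effect, which is unlikely in well-stimulated cells.

I would expect your ratio to follow the true ratio in direction and approximate size, perhaps slightly understating any reduction. Subtract the fluorescence of unstained cells, use the unstimulated wells to confirm induction, and report the result as relative dye-oxidising activity per viable cell, since the probe does not measure any single oxidant.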